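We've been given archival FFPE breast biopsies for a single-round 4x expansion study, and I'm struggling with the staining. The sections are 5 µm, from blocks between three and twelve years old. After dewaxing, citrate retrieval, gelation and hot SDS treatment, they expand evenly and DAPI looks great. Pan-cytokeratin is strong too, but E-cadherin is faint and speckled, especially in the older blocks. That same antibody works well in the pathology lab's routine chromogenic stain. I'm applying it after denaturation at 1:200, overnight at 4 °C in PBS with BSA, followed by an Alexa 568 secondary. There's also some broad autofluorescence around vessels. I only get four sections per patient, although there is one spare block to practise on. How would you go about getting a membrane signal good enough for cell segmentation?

My best bet is too little signal from a partly damaged epitope. The chromogenic stain is heavily amplified, whereas expansion dilutes your label about 64-fold, and ageing and hot SDS can both reduce binding. I'd switch retrieval to Tris-EDTA at pH 9 for 20 minutes at 95 °C, then use the primary at 1:50 to 1:100 overnight at room temperature. Wash out residual SDS first with several warm changes of PBS containing 0.1% Triton. Move to a far-red secondary such as CF633 or ATTO 647N to reduce the vessel autofluorescence, and use freshly cut sections where possible.

On the spare block, compare unexpanded immunofluorescence, staining after denaturation, and staining before gelation. If even the unexpanded section is weak, work on retrieval or add amplification with a biotinylated secondary and streptavidin. If only the post-denaturation stain fails, try a clone that works on western blots, or stain before gelation and anchor with AcX, checking that the dye survives heating. Confirm the winner on one old section before committing the rest.

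For segmentation, I wouldn't depend on E-cadherin alone, because lobular carcinomas usually lack it, along with membranous beta-catenin. Add Na/K-ATPase or wheat germ agglutinin, and combine that with your strong cytokeratin and DAPI in Cellpose. Imaging in PBS at about 2x also gives a much brighter outline if you can spare the resolution.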